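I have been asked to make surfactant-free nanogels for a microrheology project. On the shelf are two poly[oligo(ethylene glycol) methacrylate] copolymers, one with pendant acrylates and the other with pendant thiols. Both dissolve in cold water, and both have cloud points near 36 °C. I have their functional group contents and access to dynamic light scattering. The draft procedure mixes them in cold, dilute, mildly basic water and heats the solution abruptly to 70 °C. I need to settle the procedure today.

Collapsed chains give a particle size whether or not they are bonded, and they become a gel only if both reactive partners meet inside the particle. That would worry me if my thiol were a small, water-soluble molecule. Chains collapsing from water probably leave such a crosslinker largely outside, and I would then drip polymer, dithiol and amine together from tetrahydrofuran into hot water.

My thiols, however, are attached to a polymer that collapses at the same temperature as the acrylate polymer. Heating should gather both into the same aggregates, and there is no small crosslinker to leave behind. The aqueous draft is appropriate.

I will mix the cold solutions at one thiol per acrylate, add no salt, and heat promptly to 70 °C, starting with a two-hour hold. Then I will record size and scattering intensity while hot, at 20 °C and after reheating, as I would for any new nanogel. If the particles swell in the cold and shrink again, I can hand them over.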